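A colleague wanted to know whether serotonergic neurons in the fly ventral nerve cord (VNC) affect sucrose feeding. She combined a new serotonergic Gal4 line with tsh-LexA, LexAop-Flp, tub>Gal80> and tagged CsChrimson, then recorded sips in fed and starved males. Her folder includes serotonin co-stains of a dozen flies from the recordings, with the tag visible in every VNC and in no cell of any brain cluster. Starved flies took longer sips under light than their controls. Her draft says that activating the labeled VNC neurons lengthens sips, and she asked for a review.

Her attribution is sound. A sentence like hers goes wrong when a teashirt (tsh) intersection leaves brain cells labeled. With Trh-Gal4, a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain, and the SEL cells sit where known sugar-responsive neurons do. Longer sips must then be assigned to the VNC, SEL and PLP cells together. She, however, imaged the effector itself in the flies she tested. Their brains were unlabeled, while the VNC signal shows that detection worked.

The review can therefore follow the ordinary steps.

1. Confirm that food contact triggered a brief light pulse, such as two seconds, at a titrated intensity. VNC serotonin slows walking, so constant light could change how often flies reach the food.

2. Compare lit flies with both unlit siblings and illuminated genetic controls, keeping fed flies apart from those starved for about 24 hours.

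3. Analyze sip duration and inter-sip intervals separately. For roughly normal data, report Cohen's d, the difference in means divided by the pooled standard deviation. Otherwise report Cliff's delta, P(test > control) − P(test < control).

4. If she also ran the full driver and its tsh-Gal80 version, compare the directions of their effects with hers to see how the brain cells contribute.

5. Make sure that the conclusion names the cells that were labeled and the hunger state in which the effect appeared.

She needs no SEL-selective driver and no further cross to remove brain expression, since there is none to remove. Whether the VNC cells act directly on feeding or through reduced movement is a separate question, and her draft claims neither. She can go ahead with "Activating the labeled serotonergic VNC neurons lengthened sips in starved males."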